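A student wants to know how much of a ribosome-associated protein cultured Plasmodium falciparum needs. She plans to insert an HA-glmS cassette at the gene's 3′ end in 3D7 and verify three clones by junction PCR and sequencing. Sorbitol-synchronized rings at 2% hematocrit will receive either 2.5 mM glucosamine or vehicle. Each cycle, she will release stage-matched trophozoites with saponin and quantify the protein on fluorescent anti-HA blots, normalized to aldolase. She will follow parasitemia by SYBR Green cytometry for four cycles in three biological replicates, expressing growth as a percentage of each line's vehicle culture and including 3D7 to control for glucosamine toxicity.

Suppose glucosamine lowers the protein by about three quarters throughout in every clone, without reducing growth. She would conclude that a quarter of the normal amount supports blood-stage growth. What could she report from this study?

The claim rests on a fraction, so let's work out what it is a fraction of. Anti-HA blots compare the treated tagged line with the untreated tagged line, while the native protein in 3D7 is invisible. Inserting the cassette changes both the protein's tail and the transcript's 3′ end, either of which can shift abundance before any glucosamine is added. As a rough illustration, if tagging doubles expression, the residual amount is half of normal, and if it halves expression, we are left with an eighth. All three clones would share that shift, and sequencing would not reveal it.

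Next we set multiplication against what the medium can support. At roughly fivefold per cycle, four cycles give about 600-fold expansion, so even a 0.1% start would head toward 60% parasitemia. Cultures at 2% hematocrit struggle beyond several percent, which could let a slower culture catch up with a stalled control. Routine splitting prevents this, however, and a plateau would be obvious in her cytometry, so it is unlikely to fool her.

Could leftover protein carry the parasites through? That same expansion dilutes the starting stock hundreds of times, and she measures depletion every cycle. Glucosamine toxicity is covered by 3D7, and there is no growth loss to explain anyway. Stage matching also makes aldolase a reasonable loading reference. The unknown baseline is therefore the risk that survives, and it extends to growth, because setting each vehicle culture to 100% hides any cost of tagging.

She can report with good confidence that lowering the tagged protein by about 75% from its untreated level caused no detectable growth reduction over four cycles in these cultures. Calling that a quarter of normal risks an error of unknown size and direction. Before doing so, she should compare protein abundance in the clones and stage-matched 3D7, using an antibody against the native protein or targeted mass spectrometry, and compare their absolute multiplication rates from the cytometry she already collects.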